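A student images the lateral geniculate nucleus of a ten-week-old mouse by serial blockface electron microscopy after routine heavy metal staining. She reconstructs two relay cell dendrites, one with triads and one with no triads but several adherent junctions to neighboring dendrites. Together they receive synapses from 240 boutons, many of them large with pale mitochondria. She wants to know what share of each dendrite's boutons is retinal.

Such a stack is made by repeatedly imaging and shaving a block in which all cell types are stained. Nothing marks the retinal axons, so their identity must be inferred.

**Question 1. Why can't she simply count the large, pale boutons?**

Interneurons form vesicle-filled dendritic terminals, called F2 boutons, that resemble retinal boutons in volume and can have pale or ambiguous mitochondria. Their flattened vesicles and symmetric synapses may be unresolvable. Her count could therefore be too high, especially at triads, where a retinal bouton contacts both the dendrite and an F2 bouton that also contacts it. Requiring large size also discards small retinal boutons. Without further checks, she must call the pale boutons putatively retinal and say they may include interneuron terminals.

**Question 2. How should she classify them?**

She first scores mitochondria across consecutive sections as pale, dark, ambiguous or absent, at every bouton size. Boutons lacking mitochondria stay in the denominator, and she inspects their parent axons.

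The decisive work comes next. She examines the whole surface of each pale or ambiguous bouton, classifying it as F2 if it both makes and receives synapses. She then traces the remainder. A parent dendrite with presynaptic sites identifies an interneuron, while an axon with consistently pale mitochondria passes. Truncated or unclear candidates are unresolved.

**Question 3. What should she verify and report?**

She revisits the triads, where a supposedly retinal bouton receiving a synapse from another is probably F2. Because findings vary among laboratories, she also scores mitochondria in confirmed interneuron terminals blind to test her own staining.

For N boutons, R passing candidates and U unresolved candidates, she reports a putative retinal fraction of R/N to (R+U)/N, which reflects only classification uncertainty. She gives it by branch order, separately for the X-like dendrite with triads and the Y-like one, and states how many pale boutons were F2.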